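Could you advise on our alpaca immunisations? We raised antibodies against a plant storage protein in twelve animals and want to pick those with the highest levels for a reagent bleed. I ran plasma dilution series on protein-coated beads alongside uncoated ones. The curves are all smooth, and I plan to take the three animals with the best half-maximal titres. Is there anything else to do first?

Before choosing, put all twelve raw curves on one graph. Their plateaus may differ enormously, and half-maximal titres ignore height, so a poor responder could win. If the plateaus match, keep your plan. Otherwise, subtract the uncoated signal and rank the animals by area under the curve across the same log-dilution span. Keep the flat upper points, because their height can reflect antibody level. I am extrapolating from limited evidence to alpacas, so confirm the order with an independent quantitative ELISA before booking the bleeds.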